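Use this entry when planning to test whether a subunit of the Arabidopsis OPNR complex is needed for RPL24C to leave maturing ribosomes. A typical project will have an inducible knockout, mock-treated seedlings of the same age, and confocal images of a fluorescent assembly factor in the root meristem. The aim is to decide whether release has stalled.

1. Choose YFP-NOG1-1 or BUD20-YFP, because both gain cytosolic signal after OPNR, CDC48D or CIP111 knockout. Cytosolic RPL24C-YFP starts bright and falls, for reasons still unclear, so it can hide a block.
2. Give five-day-old seedlings 5 µM β-estradiol and verify the knockout, since induction can be incomplete.
3. After three days, score background-subtracted cytosolic gain against several identically imaged mocks, which define normal variation.
4. Because these reporters are indirect, follow up with mass spectrometry of cytosolic 60S fractions from knockout callus, where native RPL24C does accumulate.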